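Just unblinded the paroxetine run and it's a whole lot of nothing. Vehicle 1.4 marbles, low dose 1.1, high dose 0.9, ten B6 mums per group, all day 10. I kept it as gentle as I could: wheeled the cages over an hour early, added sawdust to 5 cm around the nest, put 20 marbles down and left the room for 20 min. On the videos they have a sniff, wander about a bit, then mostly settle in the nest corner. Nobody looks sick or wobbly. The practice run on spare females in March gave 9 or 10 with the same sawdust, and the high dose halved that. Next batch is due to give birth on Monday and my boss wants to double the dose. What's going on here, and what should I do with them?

Don't double the dose. With vehicle at 1.4 there is almost nothing for paroxetine to reduce, and my bet is that the pups are the reason. It sounds as though you tested with the litter still in the nest, and B6 mums with their pups bury almost nothing, whether at home or in a fresh cage. Your March females had no litter to attend to. Check the videos for whether settling in the corner means crouching over pups.

For the next batch, keep the hour of room acclimation, then put each mum alone in a fresh cage with 5 cm of level sawdust. Give her 30 minutes to settle, then 20 marbles for 20 minutes, keeping separation time the same for everyone. Leave the pups in their nest, warm and out of earshot in another room, and return her straight afterwards. Day 10 pups cope well with that, but check that your protocol covers the separation. Keep the doses and dosing interval as they were, photograph the marbles before moving the cage, and score blind. Report it as burying during pup separation.

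Monday's litters won't reach day 10 until the following week, so you have time for a pilot. Use six or so vehicle mums from the last batch if they're still nursing, or spare new ones around day 6 or 7. Test them alone and with their litters on separate days in balanced order, with a few nonbreeding females alongside. If the mums bury well alone, go ahead, using their mean and SD to check that ten per group is enough. If only the nonbreeders bury, make sure the mums can't hear their pups, then try digging time from video as your outcome, or test after weaning if the question allows. If nobody buries, look at the sawdust batch, the room and the vehicle injection.

I'd tell your boss that this run couldn't have shown an effect, and that the dose has to be judged in separated mums. The March result is only a rough guide, as lactating mice may respond to lower SSRI doses than nonbreeders. That's uncertain for paroxetine, so keep your low dose group to check. Doubling the dose risks motor effects and more pup exposure through milk. It's only worth revisiting if controls bury properly and the drug still does nothing.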